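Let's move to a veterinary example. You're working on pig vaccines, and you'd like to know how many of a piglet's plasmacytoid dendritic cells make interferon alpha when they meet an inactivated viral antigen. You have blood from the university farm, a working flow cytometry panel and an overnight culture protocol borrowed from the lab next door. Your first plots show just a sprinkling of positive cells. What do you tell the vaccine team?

First, ask when secretion was blocked, because anything released earlier escapes your stain. Monkey cells meeting inactivated SIV are responding strongly by two hours, and mangabeys quit before macaques do. Block late, and a short burst looks like nothing.

So try brefeldin A at two hours. Pigs or this antigen might be slower, so compare two, four and eight hours on one bleed, follow mRNA in unblocked wells, and keep the timing that catches the briefest response. And bring that blood straight back. The evidence is slim, but waiting may cost you responders.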